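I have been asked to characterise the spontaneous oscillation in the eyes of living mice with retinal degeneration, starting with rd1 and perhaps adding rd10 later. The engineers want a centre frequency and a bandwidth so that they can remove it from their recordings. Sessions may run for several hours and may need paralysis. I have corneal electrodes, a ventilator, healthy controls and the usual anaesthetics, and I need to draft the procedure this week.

I should use ketamine/xylazine, despite the nuisance of redosing. My instinct for a long terminal session is urethane, but it drags the rd1 peak down to 7-8 Hz and squeezes it to about 1 Hz wide. I would admire that spectrum and hand over the wrong filter. Ketamine/xylazine leaves a peak at 10-15 Hz, around 5 Hz wide, consistent in frequency with isolated retina. Paralysing and ventilating the mouse does not change that.

For induction I need ketamine 87.5 mg/kg and xylazine 10 mg/kg, intraperitoneally. That buys about an hour, so my 10% ketamine supplements must start earlier. Diazepam is out because it nearly erases the rhythm, and isoflurane and barbiturates are doubtful because they also boost GABA-A signalling.

Paralysis would hide reflexes, so I must settle the dosing schedule in unparalysed mice first. Only with surgical anaesthesia and ventilation in place would I give pancuronium, 0.4 mg/kg intraperitoneally, tracking heart rate continuously and topping up at any sign of arousal.

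What about breathing? Its 1-3 Hz artefacts are safely below rd1. For rd10, near 5 Hz, I will ease ventilation down to 60 breaths per minute on pure oxygen and monitor gas exchange. Both strains get the same anaesthetic, or I cannot compare them.

I will fix the head, tape the whiskers back and take corneal recordings in darkness at 0.1-500 Hz, sampled at 2 kHz. Five-second epochs get filtered at 1-45 Hz and screened for artefacts, and I average their spectra per eye. Fitting log power with an aperiodic background plus Gaussians gives me the centre (the mean) and full width at half maximum (2.355 standard deviations).

The engineers get the median centre and the median width, enlarged to span the scatter of centres. For rd1 I anticipate 11-13 Hz and at least 5 Hz. The peak must be missing in controls and independent of breathing and heartbeat. If it is slow and sharp, I will check the drug record. The evidence here is slim and says nothing about awake mice, so I will ask for a tunable filter.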